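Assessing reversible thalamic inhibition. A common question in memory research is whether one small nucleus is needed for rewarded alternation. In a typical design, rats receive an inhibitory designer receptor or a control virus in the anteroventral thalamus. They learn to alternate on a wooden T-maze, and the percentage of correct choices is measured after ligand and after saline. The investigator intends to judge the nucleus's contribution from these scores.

This design can miss a real impairment. Chemogenetic inhibition is incomplete, and a rat with weakened spatial memory may simply avoid the arm whose grain or scratches it has just encountered. Cleaning leaves those features in place.

The remedy is to plan a second condition that makes every intramaze cue unreliable. A rotatable cross maze stands among clear landmarks, with its northern arm blocked. After the forced run, the rat is removed and the apparatus is turned a quarter or half turn, with angle and direction varying unpredictably. The arm now pointing north is blocked, the rat starts again from south, and food lies opposite the sampled room location.

About twelve standard sessions and at least four drug-free rotation sessions provide the training. Both groups then perform both tasks under counterbalanced ligand and saline, with matched handling and short, equal delays. Provided controls remain well above chance, the virus-by-drug interaction measures impairment, and its interaction with task tests specificity.

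Interpretation should be modest. Support for the procedure is narrow, rotation may simply increase difficulty, and directional cues survive it.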